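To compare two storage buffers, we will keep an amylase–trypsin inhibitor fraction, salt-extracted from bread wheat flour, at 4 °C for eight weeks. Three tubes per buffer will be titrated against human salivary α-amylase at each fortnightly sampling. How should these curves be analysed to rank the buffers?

Any analysis of activity lost presumes that there was activity at the start, and a protein's name does not guarantee it. The presumption can fail when a subunit is made alone in a foreign host, possibly through missing partners or altered processing. Thus recombinant CM3 from human cells, and 0.19, CM1 and CM3 from Pichia, inhibit neither amylase nor trypsin, and human-cell CM3 is better followed with α-glucosidase.

Your fraction, however, comes from flour. It is the native material for which amylase inhibition is established, so the proposed assay is appropriate. Fit an IC50 for each tube at each date, calculate activity remaining as 100 × IC50(fresh) / IC50(stored), and compare the rates of decline between buffers, treating tubes as the replicates.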